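A protein labelled inactive may retain enough function to matter when a cell makes a great deal of it. Certain enzymes halt yeast growth at high expression even after their catalytic sites are mutated, probably because weak catalysis persists. Looking only at those cultures, one might decide that the enzyme's chemistry is dispensable.

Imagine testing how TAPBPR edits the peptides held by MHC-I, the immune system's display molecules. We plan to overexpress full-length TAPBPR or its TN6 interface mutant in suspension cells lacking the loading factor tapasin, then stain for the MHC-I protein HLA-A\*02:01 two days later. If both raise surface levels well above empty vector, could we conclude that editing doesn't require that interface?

The inference again treats an abundant mutant as functionless, although anything it retains will inflate its signal. TN6 takes the enzyme mutant's place, and surface display replaces growth arrest, so a necessary interface would appear optional.

What survives here is probably another activity altogether. TN6 loses binding to folded MHC-I, but with its native anchor and tail it still rescues, apparently by chaperoning unfinished molecules inside the cell. To ask about editing, join each protein's luminal domain to the HLA-G transmembrane domain, which lets it reach the surface. Test these beside the originals and empty vector. Expect the wild-type fusion to rescue and the TN6 fusion to fail, and require that contrast before using rescue as a proxy for editing.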